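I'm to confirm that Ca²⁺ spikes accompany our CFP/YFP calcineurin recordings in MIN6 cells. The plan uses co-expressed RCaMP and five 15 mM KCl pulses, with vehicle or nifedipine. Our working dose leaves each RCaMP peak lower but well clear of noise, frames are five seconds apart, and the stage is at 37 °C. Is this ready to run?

I'll be counting events under a treatment that shrinks them. That goes wrong when they drop below what the sensor can register, so that small reads as absent. It is probably why RCaMP can stay flat under H89 in KCl-pulsed MIN6 cells that are still spiking. With that drug I would need sister dishes carrying high-affinity YC-Nano50 and RCaMP, without the calcineurin reporter.

But the mistake requires a condition in which the peaks sink out of sight. At our nifedipine dose, even the reduced peaks stand clear of noise, so I have no blank trace to interpret. A second indicator would only find spikes that I can already see.

I'll run the plan as written, with identical pulses in both groups, and score the spikes from RCaMP.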